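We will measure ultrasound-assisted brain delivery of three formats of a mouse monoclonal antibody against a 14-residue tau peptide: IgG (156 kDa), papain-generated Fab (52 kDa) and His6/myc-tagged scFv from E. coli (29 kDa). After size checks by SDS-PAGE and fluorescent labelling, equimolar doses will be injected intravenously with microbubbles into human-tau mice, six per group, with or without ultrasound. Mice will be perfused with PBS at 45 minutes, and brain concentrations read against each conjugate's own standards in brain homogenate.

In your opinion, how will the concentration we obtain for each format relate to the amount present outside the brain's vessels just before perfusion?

I first wonder whether papain digestion or conversion to an scFv weakens tau binding. Both fragments lose bivalency, and the scFv may lose some intrinsic affinity. That could alter how much stays in the brain, but the fluorescence assay counts bound and unbound protein alike, and each conjugate's own standards correct for brightness.

Weaker binding would bias the measurement only if perfusion washed out much of the unbound protein. That would require substantial escape across vessel walls within a few minutes. Even after ultrasound, the barrier restricts proteins enough that exchange is slow on that timescale, so I expect only a small loss, perhaps greatest for the scFv.

In the other direction, residual blood or protein held on vessel walls would count as delivered, particularly for the long-circulating IgG. With good perfusion this should be minor in sonicated brains, though it could be an appreciable share of the tiny signal without ultrasound.

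I therefore expect each concentration to approximate the extravascular amount per unit of brain just before perfusion, with no large format-dependent distortion in the ultrasound groups. Any affinity differences would bear on why the amounts differ, without making the measured amounts wrong.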